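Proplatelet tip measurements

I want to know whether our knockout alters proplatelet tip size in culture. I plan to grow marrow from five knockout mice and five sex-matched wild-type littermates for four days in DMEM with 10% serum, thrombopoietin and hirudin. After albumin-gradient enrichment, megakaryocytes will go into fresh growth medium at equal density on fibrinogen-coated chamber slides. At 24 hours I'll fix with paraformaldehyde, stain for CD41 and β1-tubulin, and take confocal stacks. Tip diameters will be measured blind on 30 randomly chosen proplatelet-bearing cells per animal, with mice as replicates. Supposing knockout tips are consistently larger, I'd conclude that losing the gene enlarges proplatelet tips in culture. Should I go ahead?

Tip size depends partly on the microtubule coil at the end of each proplatelet, so anything that disturbs the coil could alter the measurement. Paraformaldehyde can cause some shrinkage, but both genotypes receive the same fixation, and β1-tubulin staining will show whether coils are preserved. CD41 supplies an independent outline even if the knockout affects tubulin. Confocal stacks also help separate true ends from shaft swellings and overlapping processes.

The culture surface raises another possibility. Residual thrombin activity in serum-containing cultures could activate megakaryocytes or convert the fibrinogen coating to fibrin. However, the stated growth medium contains hirudin, and the cells are replated in fresh growth medium. Fibrinogen itself supports proplatelet formation by mouse megakaryocytes. If the knockout enlarged tips by changing their response to that surface, this would still be a real effect in culture.

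Selection and timing deserve more thought. The albumin gradient favors large cells, and a knockout that delays maturation might be caught at an earlier stage of extension at 24 hours. Yet identical enrichment and scoring only proplatelet-bearing cells make the populations broadly comparable. A remaining difference in timing could contribute to the mechanism, but the proposed conclusion does not claim that the gene acts directly on the coil. Nor does it claim larger circulating platelets, which would depend on blood flow and later remodeling. Equal plating density and littermate controls address crowding and genetic background.

No identified risk is strong enough to justify changing the design, so go ahead as planned. Consistently larger tips across the knockout mice would support, with reasonably high confidence, the conclusion that losing the gene enlarges proplatelet tips under these culture conditions.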